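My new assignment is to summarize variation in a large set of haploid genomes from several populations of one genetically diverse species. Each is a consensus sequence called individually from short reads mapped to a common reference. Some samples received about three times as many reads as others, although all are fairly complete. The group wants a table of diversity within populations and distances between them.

The lightly sequenced genomes will probably look too reference-like. Keeping only universally called sites is tempting, but variable sites fail most, so I would hide the bias by discarding real variation. I should filter genomes instead. I will plot distance to the reference and to an evenly related panel against depth, then keep genomes beyond the point where it levels off. Each pair gets its differences divided by its own jointly called sites. Populations lacking two deep genomes get only a diversity ratio against equally shallow genomes from one well-sampled population.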